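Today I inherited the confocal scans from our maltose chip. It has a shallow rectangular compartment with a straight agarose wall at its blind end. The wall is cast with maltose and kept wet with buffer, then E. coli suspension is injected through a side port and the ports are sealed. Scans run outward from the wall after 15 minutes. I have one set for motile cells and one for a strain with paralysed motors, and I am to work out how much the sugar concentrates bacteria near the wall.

A quick division of motile by paralysed signal could show enormous accumulation even if maltose did nothing. The wall was there before the cells, and nothing sweeps its face. Injection probably leaves some cell-free buffer against it, which swimmers enter readily while paralysed cells diffuse only about 20 µm in the time allowed. I should expect their trace to start at background and climb to a plateau, without implying repulsion.

So I need two more sets of 15-minute scans: the motile strain facing plain agarose, and a swimming receptor mutant facing maltose. About four chips each should do. I will locate the wall in transmitted light, subtract background, bin at 5 µm, and express every trace relative to its far end. Dividing the test trace by either swimming trace then gives the concentration factor.

The paralysed cells can tell me the gap width, taken where their signal reaches half its plateau. Since I am extrapolating from a different chamber, I will also inject inert beads into a sugar-free chip and look for the same clearance straight away.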